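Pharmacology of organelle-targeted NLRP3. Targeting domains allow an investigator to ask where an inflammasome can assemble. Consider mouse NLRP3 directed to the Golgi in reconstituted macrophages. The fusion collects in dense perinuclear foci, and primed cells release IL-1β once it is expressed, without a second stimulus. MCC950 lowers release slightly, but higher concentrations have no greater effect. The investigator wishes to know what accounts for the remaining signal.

It is natural to label the remainder NACHT-independent, since the drug's binding site is intact. However, MCC950 depends on a closed NACHT conformation, which forced clustering appears to destabilize. Supplying drug before the protein is made does not overcome this. Nor is spontaneous activity itself the explanation, because the constitutively active R258W mutant is inhibited.

The remainder is assigned by comparing inhibitor mechanisms. Cells receive oridonin (0.5–2.5 µM), CY-09 (1.5–6 µM) or the indirect inhibitor G5 (0.3–1.25 µM) half an hour before LPS and inducer. IL-1β is measured about 11 hours later as a percentage of the same construct's vehicle value. R258W and nigericin-stimulated wild-type NLRP3 verify the MCC950, while a trimerized pyrin domain exposes doses that affect priming, viability or downstream steps.

Selective suppression by the alternative drugs, together with loss of activity when a Walker A mutation prevents ATP binding, indicates NACHT-dependent signaling. Indifference to both suggests that the tag merely gathers pyrin domains. The conformational account remains an inference from a few mouse fusions and should not be extended to human or endogenous NLRP3.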